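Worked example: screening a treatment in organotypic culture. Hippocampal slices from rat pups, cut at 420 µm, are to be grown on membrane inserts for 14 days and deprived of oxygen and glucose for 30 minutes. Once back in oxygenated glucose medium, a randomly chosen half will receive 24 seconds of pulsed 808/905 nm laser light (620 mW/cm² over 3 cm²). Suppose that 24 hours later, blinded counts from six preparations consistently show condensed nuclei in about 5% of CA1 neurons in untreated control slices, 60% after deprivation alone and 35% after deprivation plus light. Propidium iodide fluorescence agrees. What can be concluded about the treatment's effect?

Deprivation raises the proportion of condensed nuclei from 5% to 60%, so the model produces substantial injury while leaving room to detect either benefit or harm. Random allocation and blinded counting make the two deprived groups comparable, and propidium iodide supports the counts through a different feature of cell death, the loss of membrane integrity.

Could the laser itself be killing neurons in such thin tissue? The dose is 0.62 W/cm² for 24 seconds, or about 15 J/cm². A nearly bloodless slice and its medium absorb very little at these wavelengths, so heating should be slight and brief. More decisively, any injury from the light would add deaths only to the treated group. It would make the benefit look smaller and could not create it, and any such cost is already included in the 35%.

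The fall from 60% to 35% is 25 percentage points, or about 42% in relative terms. Allowing for the 5% background, death attributable to deprivation falls from 55 to 30 points, a reduction of about 45%. The effect is consistent across the six preparations, which are the appropriate units for analysis. Because the light was given after deprivation, it acted on injury developing during recovery.

The treatment is therefore neuroprotective in this culture model, preventing a little under half of the deprivation-induced CA1 neuronal death measured at 24 hours.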